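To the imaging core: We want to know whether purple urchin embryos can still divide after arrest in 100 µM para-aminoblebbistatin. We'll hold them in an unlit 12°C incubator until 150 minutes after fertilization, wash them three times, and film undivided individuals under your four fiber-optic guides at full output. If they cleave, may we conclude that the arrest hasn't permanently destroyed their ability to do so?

Thanks for the outline. Your recovery period coincides with strong illumination, which can itself undo a drug treatment. With this inhibitor, photostable by reputation, 5–7 minutes under our lamps can restart cleavage even in unwashed embryos, probably through inactivation. That misleads anyone who needs the block to persist during filming, or who wants to measure how well washing works.

You are asking only whether the capacity to divide survives. An embryo that completes cleavage has that capacity, whether the washes removed all the drug or the light dealt with a remainder.

So yes, the conclusion would hold for those that divide. Wash and film as planned, at full brightness, and follow each furrow through to two separate cells.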